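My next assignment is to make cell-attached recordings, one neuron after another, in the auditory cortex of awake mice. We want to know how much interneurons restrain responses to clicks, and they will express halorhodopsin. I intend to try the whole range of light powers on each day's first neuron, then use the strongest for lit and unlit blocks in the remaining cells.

A hasty result could present altered cortex as normal. Strong halorhodopsin silencing can abolish auditory responses and leave sustained bursting, and each new neuron would sit in that same tissue. The evidence is slim and labs get different results, so I must check mine.

I will sample several cells before any light, then start dim and stop when spontaneous spiking clearly increases, whatever the brightness. After calibration and at day's end, I will compare unlit rates, bursts and click responses with that sample. If they stay shifted, I will drop the later cells and try gentler light in a new mouse.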